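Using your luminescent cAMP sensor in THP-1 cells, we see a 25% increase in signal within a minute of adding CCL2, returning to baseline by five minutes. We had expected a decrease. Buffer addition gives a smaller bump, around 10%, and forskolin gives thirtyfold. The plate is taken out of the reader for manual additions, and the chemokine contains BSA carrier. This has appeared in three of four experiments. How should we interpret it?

This could be an addition artifact or a small, real cAMP increase. Suspect the artifact first, since buffer reproduces part of it. Mixing and temperature changes affect luminescence, and BSA could explain the remainder.

CCL2 acts through Gi-coupled CCR2, but a decrease is difficult to see unless cAMP is first raised. Equilibrate the plate at reading temperature, add CCL2 at about 0.1 to 100 nM and read for five to ten minutes, then add submaximal forskolin, typically 1 to 10 µM. Read for 15 to 30 minutes against BSA-matched vehicle, using injectors if available.

If the bump still exceeds matched vehicle, test a CCR2 antagonist, since blockade would indicate a real receptor effect. Despite Gi coupling, a chemokine can briefly raise cAMP, partly through calcium. Whether CCL2 does so in THP-1 cells is uncertain, so check whether chelating calcium with BAPTA-AM (20 µM, 30 minutes) shrinks the rise. If forskolin inhibition is absent, check surface CCR2, which falls with THP-1 differentiation.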